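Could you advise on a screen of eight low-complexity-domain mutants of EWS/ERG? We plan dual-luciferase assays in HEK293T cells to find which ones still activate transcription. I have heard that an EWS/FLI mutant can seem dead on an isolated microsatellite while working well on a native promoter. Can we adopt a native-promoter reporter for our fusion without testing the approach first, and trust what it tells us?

Most people would start with the isolated repeat and drop whatever stays dark, which risks losing partly active mutants. Add the native reporter now, but run both. The discrepancy is established for the EWS/FLI mutant DAF at NR0B1 in HEK293-EBNA cells. For your fusion and cells, it is a reason to check whether the reporters agree.

Clone about 1.6 kb of a target promoter, with its microsatellite and start site, into a promoterless firefly vector. Put the same repeat before a basal promoter, and make repeat-free copies of each. Confirm that wild-type EWS/ERG induces both reporters and that removing the repeat reduces induction.

Run the mutants beside wild type, empty vector and an EWS-domain deletion at comparable protein levels. Express firefly/Renilla as fold induction over empty vector, and compare with wild type separately for each reporter.

A full native signal will not establish full function, since DAF gives one yet activates only about half as many microsatellite targets in A673 sarcoma cells. Use the first plates as your check, and discard nothing on the isolated repeat alone.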